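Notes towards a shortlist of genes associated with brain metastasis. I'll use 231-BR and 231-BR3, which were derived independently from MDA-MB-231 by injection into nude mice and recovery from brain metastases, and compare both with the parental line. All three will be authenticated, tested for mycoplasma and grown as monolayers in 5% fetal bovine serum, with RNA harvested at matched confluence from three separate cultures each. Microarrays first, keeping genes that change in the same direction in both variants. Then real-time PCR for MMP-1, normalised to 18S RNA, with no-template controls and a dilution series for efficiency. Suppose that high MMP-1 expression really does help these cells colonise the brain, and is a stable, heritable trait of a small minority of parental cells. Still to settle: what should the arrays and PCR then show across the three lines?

The parental RNA represents an average over many cells, so a small MMP-1-high minority contributes only a diluted signal. If those cells colonise the brain preferentially, both recovered lines should be enriched for them, and a stable, heritable trait will persist in monolayer culture. As a rough illustration, enriching cells with 50-fold higher expression from 2% to 80% of the population raises the average about twentyfold.

The variants also differ from the parent in having passed through mice. General selection for survival in vivo could favour MMP-1 whatever the organ, and this would not cancel between two independent derivations. However, it would push expression in the same direction, and a benefit in the brain is already assumed. It limits a claim of brain specificity, which would require comparison with variants recovered from other sites, without changing the expected result.

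Normalisation assumes that 18S RNA represents input equally across the lines. Matched serum and confluence make large differences unlikely, and a modest shift could not erase a manyfold enrichment. The arrays also provide a check that does not depend on 18S.

MMP-1 should therefore be low in parental MDA-MB-231 and clearly higher in both 231-BR and 231-BR3, passing the same-direction filter. Real-time PCR should confirm this with lower 18S-normalised threshold cycles in both variants, by about 3.3 cycles per tenfold increase at full efficiency. The two variants need not rise equally, and PCR may show larger changes because arrays compress ratios. MMP-1 should make the shortlist.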